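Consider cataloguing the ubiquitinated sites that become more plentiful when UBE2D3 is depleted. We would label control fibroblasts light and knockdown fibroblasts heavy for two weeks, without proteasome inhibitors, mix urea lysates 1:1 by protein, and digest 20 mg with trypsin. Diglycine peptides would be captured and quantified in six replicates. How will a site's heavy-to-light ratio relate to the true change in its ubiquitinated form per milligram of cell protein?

The ratio will track that change directly, within measurement error, so a ratio of 2 means about twice as much of the ubiquitinated form per milligram. Two weeks of growth should give essentially complete labelling, and because we mix equal protein before digestion, heavy and light peptides share the same digestion and capture losses. We might wonder about a site that rises only because its protein has become more abundant. But if the protein doubles and the same fraction is modified, its ubiquitinated form really has doubled. Protein levels would matter if we were asking what fraction is modified. For our catalogue, sites reproducibly elevated across the six replicates belong on the list.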